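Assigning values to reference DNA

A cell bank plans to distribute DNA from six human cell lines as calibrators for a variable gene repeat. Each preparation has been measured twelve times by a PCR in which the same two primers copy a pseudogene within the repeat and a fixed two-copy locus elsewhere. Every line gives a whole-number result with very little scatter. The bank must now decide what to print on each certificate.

A certificate needs evidence of accuracy, and twelve runs with the same primers cannot supply it. Those primers detect only the copies they can amplify. If one pseudogene copy carries a variant that blocks priming, a five-copy line reads as four with no extra scatter. Laboratories calibrating against that value could then inherit an error.

Before certification, test all six lines by multiplex ligation-dependent probe amplification, with probes at several sites in the repeat, preferably within functional genes. List the original call minus the new call for each line. Agreement supports the value, whereas a difference of minus one suggests a hidden copy and should not be averaged away.

For a discordant line, amplify from outside the original primer sites, then clone and sequence the product. With five true copies, about one target clone in five should carry the variant. Verify that it fails in the original PCR while normal clones amplify.

Any certificate issued before confirmation should identify the assay and read, for example, "4 copies detected, 5 not excluded; not independently confirmed".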